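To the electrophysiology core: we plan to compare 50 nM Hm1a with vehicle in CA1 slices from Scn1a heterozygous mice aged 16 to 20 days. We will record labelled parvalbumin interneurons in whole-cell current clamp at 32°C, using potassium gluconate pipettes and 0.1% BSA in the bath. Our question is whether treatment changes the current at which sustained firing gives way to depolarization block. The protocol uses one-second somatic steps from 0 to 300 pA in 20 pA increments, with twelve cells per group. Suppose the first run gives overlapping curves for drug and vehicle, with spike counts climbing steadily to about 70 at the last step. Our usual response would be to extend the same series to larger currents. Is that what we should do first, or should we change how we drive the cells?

A parvalbumin interneuron firing about 70 spikes in a second, with the count still rising, is probably well within its working range. These cells have low input resistance, and their Kv3 channels repolarize each spike quickly enough to let sodium channels recover. Even with immature cells and reduced Nav1.1, a step of 300 pA need not exhaust that reserve. Hm1a slows Nav1.1 inactivation, so its effect could be small here and emerge only when sodium channel availability becomes limiting. The overlapping curves would therefore leave the question untested.

A different stimulus would be warranted if steps could not deliver the relevant stress, but sustained somatic depolarization is a direct way to produce block. A ramp would mix current amplitude with the history of inactivation. Brief pulse trains would allow recovery between pulses and measure the ability to follow a frequency, while synaptic drive would add drug effects elsewhere in the circuit. None measures the stated endpoint better.

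Failure of the peptide to reach the cells could also give overlap, but BSA already limits adsorption, and agreement below the point of failure is no particular evidence of poor delivery. Steadily increasing counts also give no reason to suspect deteriorating recordings. Larger currents do increase the voltage error across the pipette, although the endpoint is injected current, which that error does not change. The more relevant risk is that long, strong steps leave slow sodium inactivation behind, bringing block on early in the next sweep.

Extending the same series is the right first move, with high confidence, though whether Hm1a will shift the threshold remains open. Continue the one-second steps in both groups until each cell stops sustaining spikes on a depolarized plateau, leaving a fixed recovery interval of perhaps ten seconds between sweeps, and compare the currents at which that happens.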